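No copper, no alkyne, so no reaction: that is how you might misread a control containing an azide dye. At millimolar concentration, though, an unusually reactive cysteine can attack the azide, leaving your supposedly untouched protein with an adduct.

Peptide analysts meet something similar with triethylamine. They add it just to adjust pH, but even fresh bottles can carry aldehyde, which attaches to the peptide and produces heavier forms. Both groups get new molecules from an ingredient they thought harmless.

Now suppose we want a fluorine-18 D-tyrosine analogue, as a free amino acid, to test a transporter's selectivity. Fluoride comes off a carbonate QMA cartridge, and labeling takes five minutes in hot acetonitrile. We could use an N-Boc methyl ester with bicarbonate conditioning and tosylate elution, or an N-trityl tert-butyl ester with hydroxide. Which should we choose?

The first route trusts a mild-looking reagent to do one job, and such trust lets side products pass under the intended product's name. Like the amine, tosylate carries a passenger, in this case base displaced from the resin. Our counterpart to the cysteine is the alpha carbon, which probably loses its proton. Much of our D compound would become L, and uptake of that would make the transporter look unselective.

You can scavenge an aldehyde, but tidying this eluent achieves little. Bicarbonate conditioning actually leaves it more basic than plain water does, and an N-Boc methyl ester ends up nearly racemic with either tosylate or hydroxide. On the few precursors known, protection matters far more, with the trityl tert-butyl ester exceeding 99% enantiomeric excess despite hydroxide. Take the second route, and verify precursor and product by chiral HPLC against a racemic standard.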